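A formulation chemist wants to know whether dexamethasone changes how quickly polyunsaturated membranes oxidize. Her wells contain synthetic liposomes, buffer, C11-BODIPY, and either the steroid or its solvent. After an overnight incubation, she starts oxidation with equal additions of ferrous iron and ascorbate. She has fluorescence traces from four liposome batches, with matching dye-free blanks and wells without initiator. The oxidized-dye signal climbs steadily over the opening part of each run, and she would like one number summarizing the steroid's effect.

The right summary follows from what produces the signal.

1. As a rough model, write the oxidation rate as v = k × F × L, where F is available ferrous iron, L is oxidizable lipid, and k includes the influence of antioxidant defenses.

2. With equal lipid, the ratio of steroid to control rates is Q = (k_steroid/k_control) × (F_steroid/F_control). One number describes the effect as long as this product stays about constant.

3. In living tubular cells given erastin, the factors can pull apart. Dexamethasone depletes glutathione, raising the first, while receptor-driven ferritin production appears to lower the second. A shifting balance is the likely, though unproven, reason that extra death early can give way to less death later. Such cultures need a viability ratio at each time, together with iron measurements.

4. These wells hold synthetic liposomes in buffer. They have no receptor, no means of making ferritin, and no glutathione to lose. The chemist supplies the same iron to both arms. The opposing cellular responses are therefore absent, and the usual comparison of initial rates is appropriate.

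5. While little lipid or dye has been consumed, fluorescence follows S(t) = S(0) + b × t, with b proportional to v. Subtract the dye-free blanks and fit this line over the same initial linear window in both arms. Then subtract the slope of the matching wells without initiator.

6. Provided the steroid does not alter the dye's brightness, the proportionality constant cancels, giving Q = b_steroid/b_control for each batch.

7. Take the natural logarithm of the four ratios and find their mean m and standard deviation s. Report exp(m), with a 95% confidence interval of exp(m ± 3.182 × s/2).

An interval wholly below 1 indicates slower initial oxidation, and one wholly above 1 indicates faster oxidation. This single ratio answers her question for this formulation.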